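Etched tooth enamel left for three days in strongly supersaturated calcium phosphate can acquire a jumbled crust, even under a coating able to guide orderly regrowth. Mineral probably precipitates regardless of the surface. In slower-acting artificial saliva, that coating produces aligned rods. The general point is that lavish supply can conceal the ability being tested.

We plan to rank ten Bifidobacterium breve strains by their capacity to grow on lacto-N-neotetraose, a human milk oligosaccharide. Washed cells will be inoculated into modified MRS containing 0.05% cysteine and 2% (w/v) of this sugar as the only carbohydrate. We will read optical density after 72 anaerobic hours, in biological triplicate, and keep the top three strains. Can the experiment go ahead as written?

Notice that ability is again being judged under abundant supply alone, where output may already have passed its maximum. Match the parts:

| Role | Enamel test | Growth test |
|---|---|---|
| Candidate | Coating | Strain |
| Supply | Dissolved mineral | Oligosaccharide |
| Wanted output | Aligned crystals | Biomass |
| Possible error | Good coating rejected | Good strain dropped |

The table suggests a risk without implying a shared mechanism. What is known is that one B. infantis strain makes less biomass as 2′-fucosyllactose rises beyond about 0.8%, and falls nearly 50% short of its best at the customary 2%. The cause has not been identified. Whether B. breve does likewise on another sugar needs checking, so add a pilot:

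- Grow several strains, including a known utilizer, at seven concentrations spanning 0.2 to 2%.
- Hold inoculum and medium strength steady, and record full 72-hour curves.
- Plot final density against concentration. An overshoot should appear as a hump below 2%.
- Rank near the peak and at one other concentration, because optima may differ, and titrate low scorers before dropping them.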